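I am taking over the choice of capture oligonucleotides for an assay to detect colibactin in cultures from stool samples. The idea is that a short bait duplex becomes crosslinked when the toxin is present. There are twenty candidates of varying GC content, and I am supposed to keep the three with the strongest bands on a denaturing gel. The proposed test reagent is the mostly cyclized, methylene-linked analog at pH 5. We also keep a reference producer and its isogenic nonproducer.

The methylene linker is what catches my eye, since it replaces the protonated nitrogen that lies near the central adenines in colibactin's crosslink. This analog at pH 5 robustly crosslinks GC-centered sites that bacterial colibactin at pH 7.4 almost entirely rejects, a mismatch that likely stems from that replacement. If I simply keep the brightest bands, I risk building a detector that misses real producers.

I will begin with two single-site duplexes. One gets an AT-rich colibactin site, and the other gets the same site with both central pairs switched to GC. I need both switches because colibactin tolerates one.

For the bacterial arm, I will add 60 μL of culture at OD600 0.4–0.5 to 2 μg of DNA in 140 μL of DMEM-HEPES at pH 7.4 and incubate for 5 hours at 37 °C, running the nonproducer in parallel. The analog will be tested in its pH 5 buffer and in DMEM-HEPES, each with a vehicle control. Doses must stay below saturation so that differences between sites remain visible.

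From the denaturing gel I will calculate percent crosslinking as 100 × crosslinked intensity / (crosslinked + uncrosslinked intensity). What matters most is which duplex wins within each agent, since their effective doses are not comparable.

If the orders agree, I will add central, reacting and flanking substitutions and map the reacting bases. For colibactin's heat-labile adducts, I can depurinate at 90 °C for 1 hour, precipitate the DNA, cleave it in 1 M piperidine at 90 °C for 30 minutes, and identify the fragments by mass spectrometry. That also picks up adducts on one strand, which give no crosslink band.

The analog earns a role in selection only by matching on both rankings and reacting bases. Until then, I will choose my three baits with the reference producer.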